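Four methyl groups crowd the nitrogen of tetramethylpiperidine, so chemists expect this base to stay out of their reactions. Yet when they make a guanidine from a secondary amine, it attacks the intermediate meant for that amine. Side products accumulate, and less of the wanted compound forms.

Enzymes fastened to yeast fat droplets can also get in each other's way. Two attachments that each raise output may together do worse than the better one, probably because droplet surface is limited. In each case, a sensible addition appears to use up something that another ingredient depends on.

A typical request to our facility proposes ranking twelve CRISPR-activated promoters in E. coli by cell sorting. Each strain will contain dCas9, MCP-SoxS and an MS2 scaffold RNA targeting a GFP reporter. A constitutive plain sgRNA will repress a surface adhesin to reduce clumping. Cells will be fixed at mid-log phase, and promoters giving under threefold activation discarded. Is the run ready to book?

We would ask for a pilot, because a supporting component is using the same machinery as the one being measured. Your dCas9 is limited, like the intermediate or the surface. The anti-clumping guide resembles the base, included for convenience but able to divert the supply. Plain sgRNA can strip away much of the activation, probably because it captures dCas9 better than scaffold RNA. Good promoters could then miss your cutoff.

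Other labs have had mixed results, so check one strain with and without a targetless sgRNA. We recommend building both guides on the b2 scaffold with one 3′ MS2 hairpin, since the repressor can't simply be kept off dCas9. Target about 81 bases upstream of the transcription start for activation, and downstream of the adhesin promoter for repression, which SoxS recruitment doesn't prevent. Book once the adhesin is repressed and a targetless matched guide leaves GFP unchanged.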